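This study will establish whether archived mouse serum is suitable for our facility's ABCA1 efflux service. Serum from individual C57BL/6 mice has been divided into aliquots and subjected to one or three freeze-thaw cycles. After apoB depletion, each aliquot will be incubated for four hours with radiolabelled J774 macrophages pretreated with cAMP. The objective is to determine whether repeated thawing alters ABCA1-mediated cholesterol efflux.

The endpoint will be blank-corrected efflux with cAMP minus that from parallel untreated wells, each measured at least in triplicate. We anticipate that ABCA1 will supply only about 1 percentage point (range 0-2) of a 10-12% total. Assumptions drawn from human serum can exaggerate this fraction severalfold, and an apparently stable total could conceal loss of most ABCA1-dependent efflux. Storage conditions will be compared within each mouse, with replication sufficient to resolve a fraction of a point. Because the anticipated range is thinly supported, a pilot will check it first.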